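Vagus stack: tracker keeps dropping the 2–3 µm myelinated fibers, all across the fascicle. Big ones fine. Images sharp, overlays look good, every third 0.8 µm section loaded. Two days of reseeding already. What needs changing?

Load every section and stop reseeding for now. Every third section gives a 2.4 µm step, about the diameter of the fibers you are losing. Slight wandering or shape change can put the seed outside a small axon, while large fibers still overlap well. Failures per step can rise faster than the number of steps falls, so the full stack should need less reseeding overall, though some will remain.

Test on 30 to 60 consecutive sections, realigned with the spacing set to 0.8 µm. Follow the same 20 small fibers at both spacings with other settings unchanged. If total reseeds over the same length fall, rerun the full stack, saving your existing traces first because the slice numbers will change.

If fibers still drop, inspect the first failed section.

1. If there is no outline, lower the minimum area and reduce smoothing or downsampling. The axon inside a 2 µm fiber may cover only about 1 µm², so try a cutoff near 0.3 µm².
2. If the outline is present but unlinked, relax the overlap or size-change limit slightly, watching for swaps between neighbors.
3. If the myelin disappears briefly and returns, you have probably reached a node of Ranvier. Allow a gap of a few sections and verify those joins.

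If the intervening sections were never imaged, scan a short run before paying for the rest. If they were discarded, try centroid matching guided by neighboring large fibers, or hand trace a random sample of small ones. Simply omitting them would bias your results toward large fibers.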